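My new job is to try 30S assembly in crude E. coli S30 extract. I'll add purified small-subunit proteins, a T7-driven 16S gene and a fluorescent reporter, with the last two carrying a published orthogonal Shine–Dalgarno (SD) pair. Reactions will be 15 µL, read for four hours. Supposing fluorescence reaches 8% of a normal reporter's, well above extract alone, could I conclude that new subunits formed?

I'd be assigning a small signal to a newcomer while an established population does the same work alongside it. A large, active population needs only a slight taste for the wrong substrate to supply all of such a signal. The extract is full of native ribosomes, and a blank lacking reporter says nothing about whether they read it. I could announce assembly where there was none.

In the purified PURE system, findings conflict: leak runs from undetectable to about 10% of normal expression, for untested reasons. My 8% falls inside that range, although for extract this is only grounds for suspicion.

I'll therefore begin with the complete reaction minus the 16S gene, alongside the same reaction with a normal reporter. Only output that depends on the 16S gene can count towards assembly. If native leak is substantial, I'll try the complement of the standard strong SD, paired with a complemented anti-SD. In PURE this can improve discrimination and leave just background, roughly 2%. I don't need the new subunits to shun the extract's messages. I do need the extract's ribosomes to shun my reporter, so I'll repeat the omission test on the redesign before claiming anything.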